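Tagging a secreted fungal protein is meant to reveal where it works. Yet one tag can leave a protein active and disable its counterpart from a related fungus, for unknown reasons, while the disabled version still reaches its proper destination.

In worms, a fluorescent tag slightly weakens the developmental protein LIN-28. Abundance and appearance stay normal, but mutations that raise its production no longer cause the expected defects. In both cases, a tag changes behaviour that routine checks never measure.

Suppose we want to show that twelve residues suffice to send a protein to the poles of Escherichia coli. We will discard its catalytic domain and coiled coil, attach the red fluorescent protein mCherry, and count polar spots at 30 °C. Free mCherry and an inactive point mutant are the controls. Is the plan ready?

Here too, one fusion speaks for an untagged molecule, although attachments can break contacts or supply them. This tag probably supplies one. Though called monomeric, mCherry appears to associate weakly in bacteria, and could pair fragments as the coiled coil did. The peptide would look sufficient, with both controls diffuse, because spots would need peptide and tag together.

Before starting, therefore, make the tag's pairing a variable. Fuse the peptide to superfolder GFP made monomeric by lysine at position 206, and to two dimerizing versions, one with alanine 206 and one with tyrosine 149. Match linkers and protein levels. If only the dimerizing fusions localize, and the free tags stay diffuse, report "sufficient when dimerized".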